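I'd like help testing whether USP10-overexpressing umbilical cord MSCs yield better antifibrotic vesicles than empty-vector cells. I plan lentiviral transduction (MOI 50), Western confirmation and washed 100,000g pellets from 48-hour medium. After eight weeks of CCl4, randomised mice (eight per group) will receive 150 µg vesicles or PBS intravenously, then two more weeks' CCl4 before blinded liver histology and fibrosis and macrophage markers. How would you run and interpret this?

The deciding comparison is between USP10 vesicles and empty-vector vesicles, with PBS showing whether either preparation works at all. Transduction stress and medium background should largely cancel if both cell populations share donor, passage, MOI and collection conditions.

Residual lentivirus would not cancel, because it pellets at 100,000g and only one vector encodes USP10. However, the cells do not produce new vector, and enough inoculum would have to survive to transduce a meaningful share of the liver. After washing and expansion over a few passages, that is unlikely.

Equal protein also need not mean equal vesicle numbers, particularly if overexpression changes secretion or cell death. With washed pellets, vesicle-depleted or serum-free medium and similar viability, a difference large enough to explain a clear treatment effect is not expected. Particle counts per microgram, size distributions and markers such as CD63 and TSG101 will show whether the doses are comparable.

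The design can therefore run as proposed. Confirm overexpression, expand the cells, prepare both vesicle types in parallel and blot them for USP10. At eight weeks, randomise mice to PBS, empty-vector vesicles or USP10 vesicles, giving 150 µg at a fixed interval from CCl4 dosing, with oil-only animals as a healthy reference if available. Harvest all groups at the same interval after the last CCl4 injection. Use Sirius red area as the primary outcome, supported by hydroxyproline, Col1a1, α-SMA and macrophage markers. Less collagen with USP10 vesicles than with empty-vector vesicles means that the engineered cells yield a better antifibrotic preparation per microgram during continuing injury. Equal improvement over PBS means a vesicle benefit with no detected USP10 advantage. Attributing any advantage to transferred USP10 itself, or to macrophages, would be a separate mechanistic experiment.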